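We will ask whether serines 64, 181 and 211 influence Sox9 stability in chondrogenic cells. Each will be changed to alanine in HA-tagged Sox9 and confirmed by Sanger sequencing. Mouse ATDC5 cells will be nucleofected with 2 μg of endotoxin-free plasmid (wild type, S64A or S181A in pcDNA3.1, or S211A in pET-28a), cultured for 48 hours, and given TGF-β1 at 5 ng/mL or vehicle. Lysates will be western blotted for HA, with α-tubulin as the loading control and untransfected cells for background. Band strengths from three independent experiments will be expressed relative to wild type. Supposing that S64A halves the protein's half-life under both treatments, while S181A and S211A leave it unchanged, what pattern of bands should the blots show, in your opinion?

I start from the fact that a band reflects synthesis divided by the rate of loss, so it reports stability only if the constructs are expressed equally. Wild type, S64A and S181A are in pcDNA3.1, whose CMV promoter works in mouse cells. S211A is in pET-28a, a bacterial vector that depends on T7 RNA polymerase, which ATDC5 cells lack.

Could sheer plasmid quantity compensate? Two micrograms of a roughly 7 kb plasmid is about 3 × 10¹¹ copies, or some 10⁵ per cell for a million cells. Even a small delivered fraction is plenty, but without a mammalian promoter I would expect only stray transcription, probably orders of magnitude below CMV output. That overwhelms a twofold stability effect, and sequencing the mutation would not flag it.

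Next I wonder whether 48 hours is long enough for the S64A difference to develop. Taking a rough wild-type half-life of 4 hours against 2 for S64A, both are near steady state well before harvest. Dilution by division, with a doubling time of roughly 20 hours, only shifts the expected ratio from 0.50 to about 0.55. Overexpression could saturate degradation, but the supposed halving already tells me that turnover differs.

I therefore expect an HA band at roughly 65–70 kDa for wild type, about half that intensity for S64A, and about the wild-type intensity for S181A. TGF-β1 may raise all three, but those ratios should hold within each treatment. The S211A lanes should look like untransfected cells under both treatments, with normal α-tubulin, even though that protein's half-life is unchanged. The blank would mimic severe instability while really reflecting absent expression. I would subclone HA-Sox9 S211A into pcDNA3.1 with the same Kozak sequence, after which it should match wild type, and confirm the half-lives with a cycloheximide chase.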